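What does an internal check actually certify? In today's chemistry reading, a popular calculation makes some excited carbon rings look more antiaromatic, a magnetic classification, than a fuller method does. Its spin diagnostic looks fine throughout, and the cause isn't established.

In the lifespan reading, splitting a treatment's benefit into slower aging and lower starting mortality gives confident answers that change between cohorts, probably through compensating parameters and husbandry. Neither the diagnostic nor the confidence interval looks beyond its own setup.

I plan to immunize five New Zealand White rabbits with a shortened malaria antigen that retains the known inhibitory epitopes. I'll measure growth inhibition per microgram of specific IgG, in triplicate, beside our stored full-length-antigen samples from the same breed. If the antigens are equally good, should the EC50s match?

My error bars would also stay inside one setup, a single cohort per antigen, and omit whatever changes between cohorts. So the EC50s might not match, and I could invent a missing epitope to explain it. Unlike the chemists, I don't even know the likely direction.

The evidence is sparse, but identical vaccination can give rabbit cohorts potencies two- to threefold apart, for unknown reasons. Re-assaying preserves the gap, and matching breed isn't known to prevent it. I'll randomize one batch among shortened antigen, full-length antigen and negative controls, and compare only those. The stored samples will help me tell drift, against their old values, from cohort or lot effects, against the fresh full-length group.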